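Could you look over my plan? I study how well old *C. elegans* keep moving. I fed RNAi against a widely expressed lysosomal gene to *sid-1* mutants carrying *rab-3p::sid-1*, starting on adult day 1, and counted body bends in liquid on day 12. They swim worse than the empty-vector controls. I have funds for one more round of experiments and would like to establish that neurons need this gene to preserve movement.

Most people would repeat the assay in *sid-1* mutants without the transgene and, seeing no effect, credit neurons. Keep that control, but it cannot reveal expression of the transgene in the wrong place. Transgenes driven by *rab-3* can turn on in the intestine from about adult day 5, so your worms may have had a week of gut knockdown. The evidence covers few lines, so check yours.

Spend most of your effort on old animals. Cross in a fluorescent reporter expressed in neurons and intestine, feed RNAi against it on your usual schedule, and measure silencing in both tissues through day 12. Include RNAi-competent and unrescued worms. Also image a *rab-3* reporter on days 1, 5, 10 and 12 beside age-matched nontransgenic worms, since old guts autofluoresce.

Then repeat the swimming assay with intestinal knockdown, using *nhx-2p::rde-1* rescue. A similar decline means the gut could explain your result, although neurons may contribute. Normal swimming despite verified knockdown favors neurons. For now, report a requirement in neurons, intestine or both.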